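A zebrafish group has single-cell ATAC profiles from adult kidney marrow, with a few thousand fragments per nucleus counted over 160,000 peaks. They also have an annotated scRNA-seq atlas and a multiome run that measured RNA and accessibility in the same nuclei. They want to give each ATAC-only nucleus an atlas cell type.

Most people would first connect the datasets through the multiome peaks, since pairing makes shared features unnecessary. But consider how the counts arise. A nucleus holds two copies of each locus, and few accessible sites are captured. Under Poisson sampling, a peak with mean count m has relative noise 1/√m, which is large when m is far below one. Summing n similar sites reduces this to 1/√(nm). Pooling by gene can therefore lower labelling error despite discarding distal enhancers.

So compute gene activity, Z, by counting fragments over each gene body plus 2 kb upstream, with identical normalization for multiome and query. Code the atlas labels as +1/−1 in Y, and fit Y ≈ X_atlas B by partial least squares (PLS) on normalized RNA. Rescale X_multiome B into continuous scores S. Pairing then permits a second PLS fit, S ≈ Z_multiome C. Each nucleus takes the label with the highest rescaled Z_query C.

This noise explanation is plausible but unproven, and the supporting evidence is narrow. Compare both inputs on held-out, labelled multiome nuclei.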